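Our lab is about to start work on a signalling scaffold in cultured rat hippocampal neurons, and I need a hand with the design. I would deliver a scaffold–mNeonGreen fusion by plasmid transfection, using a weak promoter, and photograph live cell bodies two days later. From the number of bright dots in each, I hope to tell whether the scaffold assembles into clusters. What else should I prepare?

Prepare a second fusion with monomeric EYFP (mEYFP, with A206K), plus a plasmid for each tag alone.

My reason comes from C. elegans neurons. There, free mNeonGreen forms dots in some cell bodies, whereas mEYFP stays evenly spread even when overexpressed. Dropping to one gene copy weakens the dots without removing them, so I wouldn't take a weak promoter as a guarantee. It isn't established that this carries over to rat cells or to fusions, and your controls will test that.

First, image the free tags alongside the fusions, keeping promoter, expression level, neuron type and culture age alike. Inspect many cells. If mNeonGreen alone gives similar dots, your clusters are suspect, although they could still be real.

Next, compare the two fusions at similar expression, even if both free tags look diffuse. Dots that persist don't need mNeonGreen. Dots that vanish may be artefacts or acidic compartments that quench EYFP, which immunostaining of the untagged scaffold can resolve.

Hold off on claiming clusters until mEYFP or staining shows them.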